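The dye thioflavin T is supposed to announce amyloid fibrils by glowing when it binds them. When amyloid-beta assembles alongside a polymer called an amphipol, however, fibrils can be plentiful while the dye stays dim. The polymer may be covering the grooves where it sits.

Brain anatomists face something similar. A standard antibody to the synaptic protein PSD-95 barely labels resin sections from autopsies, although related antibodies find the protein there. Its particular site possibly changes after death. In both cases, a probe's failure to dock passes for absence.

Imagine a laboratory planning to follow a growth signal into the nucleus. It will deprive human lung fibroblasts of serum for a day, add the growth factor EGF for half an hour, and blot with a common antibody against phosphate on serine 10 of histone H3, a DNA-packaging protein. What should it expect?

Once more, everything hangs on one docking place, and molecules altered there drop out of the tally. The counterpart of the polymer is a pair of methyl groups on the next amino acid, lysine 9, which defeats many such antibodies. No analogy could tell us where EGF puts its phosphates, but in these cells the detectable increase can occur on just those methylated histones. The blot may therefore stay flat while the cells respond.

Not every laboratory finds this, so it needs testing locally. As with the synapses, the way forward is another antibody, here against the combined mark, H3K9me2S10ph. Verify on synthetic histone fragments that it requires both modifications. Then run it beside the conventional antibody, correct each for loading, and report the two responses separately.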